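A hasty reader might decide that speakers ignore their own voices, since they keep correcting vowels when software is set to cancel the deviations they hear. But much of the deviation is still delivered, probably through tracking and filtering errors.

A drug dose that eliminates SMAD1/5 signalling from the growth factor BMP leaves some of that from TGF-β, possibly because a neighbouring receptor steps in. Treating it as complete understates the pathway's role.

Both nominal zeros sit above true zero.

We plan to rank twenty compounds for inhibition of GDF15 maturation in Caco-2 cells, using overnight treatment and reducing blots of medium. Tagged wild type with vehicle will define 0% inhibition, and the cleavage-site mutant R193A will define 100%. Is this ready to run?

The scale is anchored to an unmeasured "off", and any remainder lifts that anchor. Like the software and the drug, the mutation may deliver only part of its promise, making partial inhibitors look complete.

Indeed, R193A blocks processing in SW480 but leaves mature-sized protein in Caco-2, possibly through a second motif at residues 209–212. Validate it first:

1. Scan the entire precursor for backup convertase motifs.
2. Blot medium from empty vector, wild type and mutant in both lines.
3. Calculate mature signal over mature plus precursor within each line.
4. Let the mutant define 100% only where its mature signal is negligible. Otherwise, change the host or construct.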